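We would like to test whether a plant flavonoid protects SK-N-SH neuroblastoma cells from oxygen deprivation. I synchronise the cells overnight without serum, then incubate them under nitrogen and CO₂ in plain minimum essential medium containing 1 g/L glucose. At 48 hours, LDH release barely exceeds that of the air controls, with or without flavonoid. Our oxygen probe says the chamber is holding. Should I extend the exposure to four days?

Flat readings like these can arise when resting cells need so little ATP that glycolysis covers it. Withdrawing serum slows costly protein synthesis, which probably explains your survivors. Waiting longer leaves that cause in place, so restore the serum first.

1. Drop the overnight starvation and use growing cultures.
2. Gas complete medium containing 10% fetal calf serum with 95% N₂/5% CO₂ for about 15 hours, and apply it immediately before hypoxia. Reduced serum may not suffice.
3. Run hypoxic and normoxic wells, each with and without serum, for 24, 48 and 72 hours. This check is essential because the effect is established in only one line, and less serum means more hypoxic death in certain non-neuronal cancers.
4. Calculate 100 × (sample − blank)/(maximum − blank), using matching cell-free medium and Triton-lysed wells for each condition.
5. Test the flavonoid where injury is clear but partial, with 5 µg/mL cycloheximide as a protective control.

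If the flavonoid works, measure protein synthesis, because it may be lowering energy demand.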